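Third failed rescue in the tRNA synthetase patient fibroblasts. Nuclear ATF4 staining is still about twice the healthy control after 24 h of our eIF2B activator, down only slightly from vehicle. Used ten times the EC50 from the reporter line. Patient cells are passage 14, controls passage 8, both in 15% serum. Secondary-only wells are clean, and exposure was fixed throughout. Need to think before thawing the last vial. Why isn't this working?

My best bet is that the activator can't overcome this much eIF2α phosphorylation. The synthetase defect should keep GCN2 active, and ISRIB-like activators lose effect when phospho-eIF2α is high, so ten times a reporter EC50 guarantees nothing. I can test that with 1 µM GCN2iB, and try reducing the stress itself with the cognate amino acid at five to ten times the medium level.

Next is timing or exposure. An early response could have rebounded by 24 h, and 15% serum may bind more compound than the reporter medium did. Before thawing, I'll titrate the same stock on the reporter line in 15% serum, against mild and strong halofuginone stress. I'll blot ATF4 in matched wells too, since under cysteine/methionine starvation ISRIB can fully block a 5′UTR reporter while only partly lowering the endogenous protein. That may not hold for synthetase stress, but if they disagree I'll go by the blot.

The twofold gap could also partly reflect passage 14 versus 8, or mTORC1-driven ATF4, which an eIF2B activator wouldn't fix. I need controls matched for passage, density and feeding time.

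Then I'll thaw, refreeze some at the first split, and run one plate at 4 and 24 h with vehicle, activator at 10, 30 and 100 times EC50, GCN2iB, amino acid and 250 nM Torin 1, checking ASNS and CHAC1 by qPCR alongside.

Rescue only early or at higher doses means timing or exposure. Rescue by GCN2iB or amino acid but not activator means I should move upstream, watching viability because the response may be protective. If only Torin works, mTORC1 becomes my lead.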